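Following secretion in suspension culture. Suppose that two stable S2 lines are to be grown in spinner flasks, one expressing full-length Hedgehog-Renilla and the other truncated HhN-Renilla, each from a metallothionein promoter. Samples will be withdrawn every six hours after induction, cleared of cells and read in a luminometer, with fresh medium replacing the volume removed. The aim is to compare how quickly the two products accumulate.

The only form of a full-length Hedgehog fusion detectable in medium is the one that has already cleaved itself, and each cleavage consumes a molecule of cholesterol. In overexpressing S2 cells, ordinary medium cannot meet that demand. Cholesterol concentrate increases both cleavage and secretion of the full-length fusion, whereas it gives no lift to HhN secretion. An unsupplemented time course thus yields less mature protein, and the gap between its curves partly reflects how the cells were fed. More frequent sampling cannot remove that influence.

Prepare complete Schneider's medium with 1× cholesterol concentrate, which takes 0.4 mL of a 250× stock per 100 mL. A suitable schedule is to expand both lines in it for five days, transfer them to a fresh batch containing 100 µM copper sulfate, and sample over 36 hours. Precursor is made throughout the run, so the supplement must be present throughout as well. Top up both flasks from a single bottle containing the same concentrations of cholesterol and copper.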